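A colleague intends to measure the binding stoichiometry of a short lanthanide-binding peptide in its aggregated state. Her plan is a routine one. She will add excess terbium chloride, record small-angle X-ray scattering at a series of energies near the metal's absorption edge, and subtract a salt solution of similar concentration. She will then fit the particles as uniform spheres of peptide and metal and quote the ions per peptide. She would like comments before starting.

The measurements can stay as planned, but the fit will overcount by about an order of magnitude. Resonant scattering responds to local metal concentration regardless of binding. Subtracting the salt solution leaves any surplus inside the aggregates untouched, and her model can only call that surplus peptide-bound.

She should describe each sphere as a mixture of water, a peptide–terbium complex and a separate terbium chloride phase. The nonresonant, cross and resonant terms belong in one joint fit. That fit should refine the complex's ions per peptide, each solute phase's density and volume fraction, and the concentration and size distribution of the particles. She can expect roughly two ions per peptide, which includes some held beyond the one binding pocket.

Her write-up should present the ratio as a model-derived estimate, since the fitted phases can offset one another. It should also describe trapped salt as the likely explanation, because an extra phase could equally soak up contrast or hydration errors. I recommend going ahead with the three-component fit and quoting only the peptide phase's stoichiometry.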